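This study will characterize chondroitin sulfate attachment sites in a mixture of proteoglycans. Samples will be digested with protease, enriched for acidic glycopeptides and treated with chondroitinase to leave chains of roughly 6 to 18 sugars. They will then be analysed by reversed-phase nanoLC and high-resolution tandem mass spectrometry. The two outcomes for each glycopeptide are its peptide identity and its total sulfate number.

Both outcomes will come from one positive-mode run. Although sulfate's fragility suggests adding negative scans, these would consume cycle time, and gentle nanospray appears to remove little sulfate. Extensive loss happens during HCD, so fragments will identify the peptide and the intact precursor will supply the count.

We will subtract the peptide, unsulfated glycan, adducts and other modifications, including phosphate, from the neutral precursor mass and divide by 79.9568. Because supporting evidence is limited, we will inspect lighter forms for exact coelution with heavier ones. Substantial source loss will prompt softer settings, with existing counts reported as minimums.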